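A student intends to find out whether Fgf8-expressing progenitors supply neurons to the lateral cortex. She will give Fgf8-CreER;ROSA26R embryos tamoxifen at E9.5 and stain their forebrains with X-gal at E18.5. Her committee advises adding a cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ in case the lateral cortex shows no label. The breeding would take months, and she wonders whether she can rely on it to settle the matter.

Question 1. Can she count on the Tau cross?

She can use it as a cross-check, but it cannot prove absence. The evidence that it reveals neurons missed by ROSA26R in this lineage at E18.5 is limited and qualitative. It does not show progenitors, and it cannot mark a lineage in which Cre never acted. Still, the committee's concern is sound, because regions that receive neurons can be blank with ROSA26R.

Question 2. What should come before the breeding?

Recombination comes first, given that ROSA26R marks most adult forebrain neurons under suitable drivers. In her lineage, an E9.5 pulse yields less cortical label than an E8.5 pulse, although the septum stains after either. She should compare those days and confirm that Cre acts in the progenitors before her neurons are produced. Deleting any remaining neomycin cassette may improve a weak driver.

Laboratories differ in how fully ROSA26R labels their neurons, so she should also immunostain spare cortex and septum for β-gal and a neuronal marker, in several animals and one lacking Cre. Cortical cells positive for both, found only with Cre, show that X-gal overlooked neurons. A faint septum points her back to timing or efficiency. A strong septum leaves the cortical question open.

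Question 3. If the cortex stays blank, how should she run and read the cross?

Her conclusion would then depend on an absence, and she has not validated ROSA26R in these neurons, so she should breed the driver separately to Tau. Tamoxifen treatment, age and section levels must match. Mosaic labeling makes individuals differ, so a reporter effect has to recur across animals and litters.

If cortical neurons appear consistently, with no-tamoxifen controls and Cre in situ hybridization excluding stray activity, she adds the region to her map. If none appear, she reports that no contribution was detected, naming the driver, pulse days and both reporters.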